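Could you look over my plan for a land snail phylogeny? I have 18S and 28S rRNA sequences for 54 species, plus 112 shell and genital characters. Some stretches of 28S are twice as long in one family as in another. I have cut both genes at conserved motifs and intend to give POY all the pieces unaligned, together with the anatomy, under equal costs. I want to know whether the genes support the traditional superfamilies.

That search could manufacture agreement. POY chooses alignment and tree together, so nucleotides can slide to suit your anatomy, even under equal costs.

First align both genes to secondary-structure templates, confirming stems by compensatory substitutions. Load everything that aligns confidently as prealigned, keeping gaps as a fifth state. Leave only ambiguous regions unaligned, each in its own fragment, and never pool insertions from different helices. Then add the anatomy and search.

Evidence for this remedy is limited, so also run the genes alone and investigate any strong clade that disappears on combining.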